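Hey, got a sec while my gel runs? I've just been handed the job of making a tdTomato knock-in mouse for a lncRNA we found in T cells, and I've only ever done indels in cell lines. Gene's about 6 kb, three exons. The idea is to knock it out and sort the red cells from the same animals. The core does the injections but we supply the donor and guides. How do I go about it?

Since you need red cells, I'd keep exon 1 and intron 1 and replace from exon 2 onward with tdTomato, with its own Kozak sequence, ATG and strong polyA signal. Exon 1 replacements often work, but can knock out the gene without reporting, possibly by removing regulatory or splicing elements.

- Confirm the T cell start site by CAGE data or 5' RACE, and check exon 1 for competing ATGs.
- Test two or three guides at each end as Cas9 RNPs.
- Supply an endotoxin-free plasmid donor with roughly 1 kb arms and the guide sites destroyed.
- Sequence across founders' insertions, check copy number and breed two lines.

Confirm that red tracks the lncRNA in heterozygotes, then compare red heterozygous and homozygous cells. The retained exon could still function. Replacing all 6 kb gives a surer null but risks removing enhancers, so make that a second allele and compare phenotypes.

Check abundance before ordering, though. At a few copies per cell, tdTomato may be too dim to sort, and you'd want surface markers as a backup.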